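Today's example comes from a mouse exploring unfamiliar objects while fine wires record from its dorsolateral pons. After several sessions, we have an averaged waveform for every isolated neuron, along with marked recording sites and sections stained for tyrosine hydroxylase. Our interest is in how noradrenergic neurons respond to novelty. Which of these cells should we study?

You may want to pick the broad, notched spikes. But noradrenergic cells can lack a notch, and ordinary spikes can be broad. Imagine an ordinary spike drawn on elastic. Pull it, and it passes your width test while keeping its proportions. The noradrenergic type has different proportions, with a normal first phase followed by a late trough.

So we measure proportion. Filter every waveform alike and turn its main peak upward. Starting at onset, call the time to the baseline crossing after the peak D2, and the time to the following trough D3. Divide D3 by D2, and the stretching cancels. Expect ordinary spikes near 1.5, and regard those above roughly 1.7 as candidates.

That boundary rests on limited rat evidence, with glass electrodes and a 0.3–3 kHz band. For mouse wires, we must plot our own ratios and find the gap before looking at novelty responses. Without a gap, we make no split. Finally, we keep candidates recorded among stained neurons, and we call them putative, because shape cannot prove a transmitter.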